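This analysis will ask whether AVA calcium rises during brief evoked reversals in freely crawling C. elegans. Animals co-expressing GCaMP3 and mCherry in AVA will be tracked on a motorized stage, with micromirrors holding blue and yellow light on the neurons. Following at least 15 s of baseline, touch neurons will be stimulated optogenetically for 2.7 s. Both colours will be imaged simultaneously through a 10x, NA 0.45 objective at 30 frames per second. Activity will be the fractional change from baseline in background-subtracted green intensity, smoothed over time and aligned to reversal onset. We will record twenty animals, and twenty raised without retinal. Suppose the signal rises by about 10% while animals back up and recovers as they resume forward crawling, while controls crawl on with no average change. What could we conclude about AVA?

If this experiment gave a wrong answer despite clean controls, I would look first at what the controls never do, which is reverse. Animals without retinal test the effect of the stimulus light, but they don't reproduce the movement that accompanies your signal.

During backing, the head bends and compresses differently, AVA can shift in focus, and tracking lag can move it within the illuminated patch. Each can change green intensity without any change in calcium. Random instrument noise will average down, but these effects can be locked to reversal onset and end when forward crawling resumes, so smoothing and averaging preserve them. Your depth of field is only a few micrometres, and intensity changes of roughly 10% are quite plausible in a moving worm. That is the size of your whole effect.

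A green-to-red ratio would cancel most of this, but your analysis uses green alone. Fortunately, the simultaneous mCherry images contain the missing check. Extract background-subtracted red intensity from the same region, align it to reversal onset, and calculate the fractional change in the ratio. A green rise with flat red, or one that survives division, supports calcium. Matching rises in both point to motion. Reversing animals expressing GFP and mCherry would test any remaining colour-specific artefact.

As planned, you could conclude only that AVA's green fluorescence rises during evoked reversals. A real calcium rise is likely given AVA's established role in backing, but this trace cannot demonstrate it or measure its size until you apply the red correction.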